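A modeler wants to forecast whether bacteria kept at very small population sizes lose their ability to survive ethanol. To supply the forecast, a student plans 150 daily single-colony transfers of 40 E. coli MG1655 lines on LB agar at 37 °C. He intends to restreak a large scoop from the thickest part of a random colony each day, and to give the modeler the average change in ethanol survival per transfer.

**1. Would that number describe the effect of small population size alone?**

No. The thickest part is the center, and in this system repeated center picking yields lines that survive ethanol and heat better, and grow more slowly, than edge-picked lines. Neither random colony choice nor the single-cell bottleneck prevents this, and the differences remain after freezing and regrowth. His data would give a more optimistic survival forecast than the same experiment done with edge picks.

**2. Suppose he is offered some existing center-picked lines. Could comparison with their ancestor reveal a position effect?**

It could not, because accumulation lines tend to slow down anyway. He would need edge-picked lines passaged in parallel, and would compare growth rate and survival after 1 h at 50 °C. Slower growth and higher survival in the center lines are the expected signs. Without matched lines, he should report picking position as a possible bias in any figure drawn from those stocks.

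**3. How should he produce the data for the forecast?**

The crucial change is to propagate from the whole colony, so that cells are drawn in proportion to their abundance. He should found all lines from one colony and freeze the ancestor. At each transfer, he marks the plate before spreading and takes the colony nearest the mark at a fixed age. Age matters because, between 8 and 24 h, older colonies give a greater average loss of growth rate per transfer. He resuspends the entire colony in PBS, mixes well, dilutes, and plates for single colonies. Every 50 transfers, he freezes stocks in 25% glycerol at −80 °C.

The model should not treat these lines as free of selection, since simulations show that even this sampling over-represents beneficial mutations. He should assay the stocks alongside the ancestor, fit ethanol survival against transfer number, and supply that slope as the change under whole-colony transfer at his chosen age.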